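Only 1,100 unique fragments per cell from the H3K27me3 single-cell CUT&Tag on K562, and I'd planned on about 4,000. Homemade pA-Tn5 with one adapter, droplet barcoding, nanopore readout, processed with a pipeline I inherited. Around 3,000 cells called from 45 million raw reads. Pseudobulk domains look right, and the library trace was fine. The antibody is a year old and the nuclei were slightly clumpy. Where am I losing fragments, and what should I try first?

I'd suspect the inherited pipeline first, since you're keeping only 7% of 15,000 raw reads per cell. Count survivors at each step, then follow the biggest drop:

- If it's barcode assignment or filtering, check the bead layout, search both orientations, allow one edit and disable peak-only filters. Keep reads with the same UMI at both ends. They're normal with one adapter and droplet PCR, probably because strands fold back and copy their own tag, and rejecting them could roughly halve your usable reads.
- If it's deduplication, confirm that it uses cell barcode and both ends. If so, complexity is low, so titrate pA-Tn5 and compare fresh antibody in bulk, including a secondary.
- If it's cell calling, suspect DNA from damaged, clumped nuclei. Lyse more gently, add 1% BSA and strain.

Sequence more only if unique fragments are still climbing when you subsample the reads.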